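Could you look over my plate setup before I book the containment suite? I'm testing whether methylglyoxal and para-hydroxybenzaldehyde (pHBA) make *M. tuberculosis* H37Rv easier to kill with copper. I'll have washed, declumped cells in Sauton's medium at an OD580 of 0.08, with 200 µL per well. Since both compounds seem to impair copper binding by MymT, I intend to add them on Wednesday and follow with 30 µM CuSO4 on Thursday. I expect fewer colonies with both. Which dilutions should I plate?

Move the methylglyoxal to Thursday first. It sensitizes when added with copper, but after pretreatment you should expect more survivors than with copper alone. Keep pHBA on Wednesday, because it sensitizes with a day's lead and appears protective when added simultaneously. Sharing a target doesn't mean they can share a schedule.

1. On Wednesday, set up all wells and add 1.2 mM pHBA to its wells only.
2. After 24 hours, add copper, giving the methylglyoxal wells a freshly diluted dose that you have found nontoxic alone. Bracket 30 µM copper with several concentrations, because killing varies between runs.
3. Carry time-matched untreated, copper-only and aldehyde-only controls for each schedule.
4. After 10 days at 37°C, plate from undiluted through 10⁻⁶.
5. At each dose, calculate I = log10(combination / aldehyde only) − log10(copper only / untreated), treating undetectable counts as bounds. Negative means sensitization, and positive means protection.

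Trust the sign once it repeats independently, with aldehyde-only counts unchanged and copper-only survivors countable. The evidence for protection is thin and its size unknown, so add the swapped schedules if you want to check it yourself.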